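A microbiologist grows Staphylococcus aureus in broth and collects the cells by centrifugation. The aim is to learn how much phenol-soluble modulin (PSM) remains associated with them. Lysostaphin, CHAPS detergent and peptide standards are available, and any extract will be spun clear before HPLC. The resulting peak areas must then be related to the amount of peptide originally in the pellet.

HPLC sees only peptide that survives preparation. With surface amount S, internal amount I, and recoveries a and b, an intact-cell wash gives aS, while a cleared lysate gives b(S + I). Their difference, bI + (b − a)S, can be negative, so it cannot measure I.

Lysis can indeed lower the yield, possibly through adsorption to released proteins or lipids. Evidence is limited, so check with a split pellet. Vortex intact cells in 2% CHAPS for 10 minutes, centrifuge, and report extractable surface PSM. Never label the lysate "total."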